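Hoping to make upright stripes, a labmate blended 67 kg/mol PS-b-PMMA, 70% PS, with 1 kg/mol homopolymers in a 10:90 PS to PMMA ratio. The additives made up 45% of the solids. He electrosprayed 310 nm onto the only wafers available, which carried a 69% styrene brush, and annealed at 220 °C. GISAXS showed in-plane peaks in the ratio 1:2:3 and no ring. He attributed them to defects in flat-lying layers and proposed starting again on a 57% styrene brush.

Choosing 55–60% styrene for vertical lamellae is standard practice, but that window belongs to neat copolymers, and nearly half of this film is very short homopolymer. Those chains probably seek the substrate. Flat layers would keep the abundant PMMA homopolymer away from it, whereas upright layers admit both additives. On his present brush, such blends should give mostly vertical lamellae, while cylinder-forming compositions should lie flat.

His total PS fraction is the sum of the copolymer and additive contributions, 0.55 × 0.70 + 0.45 × 0.10 = 0.43, which points to lamellae. Integer in-plane orders without a ring are just what vertical lamellae produce. He may already have the film he wants.

Before replacing the brush, he should verify the primary peak by following it from lower loadings, then image a cross section. That image matters because horizontal lamellae can hide behind the beamstop, and some compositions have mixed orientations. The supporting evidence is narrow, but vertical order can persist at this thickness. If the stripes reach the substrate, he should keep these wafers.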